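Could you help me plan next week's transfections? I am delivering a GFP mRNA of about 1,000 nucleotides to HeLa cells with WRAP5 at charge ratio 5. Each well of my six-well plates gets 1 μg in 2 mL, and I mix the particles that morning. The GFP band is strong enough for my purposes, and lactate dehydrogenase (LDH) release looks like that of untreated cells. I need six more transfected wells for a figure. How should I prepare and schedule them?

LDH release after peptide:mRNA transfection can depend on the age of the particles as well as their composition. At a membrane-damaging dose, around 2 μg per well in this format, fresh WRAP5 particles can be harsher than ones stored already mixed at 4 °C for a month or more. The evidence is limited, and the suspected cause, excess free peptide, is unconfirmed.

You use 1 μg in 2 mL, which is gentle even when fresh, and your LDH readings agree. Storage would have no damage to reduce, so keep mixing on the day.

1. Calculate nanomoles of peptide as 3 × micrograms of mRNA × charge ratio ÷ positive charges per peptide. WRAP5 has five charges, so your 6 μg of mRNA needs 18 nmol.
2. Bring the peptide and mRNA to equal volumes in 5% glucose, and pipette the mRNA into the peptide.
3. Let the mixture stand for 30 minutes, then sonicate it for five.
4. Check by dynamic light scattering for a diameter of 50–90 nm and polydispersity around 0.4 or below. If the preparation is heterogeneous, sonicate it for another five minutes.
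5. Apply the particles for four hours without serum, since serum during uptake nearly abolishes expression. Then add serum to 10%.
6. At 24 hours, blot for GFP and measure LDH, including extra wells as untreated and fully lysed controls.
7. Calculate percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated), and report it alongside expression.

You can go ahead next week as planned.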